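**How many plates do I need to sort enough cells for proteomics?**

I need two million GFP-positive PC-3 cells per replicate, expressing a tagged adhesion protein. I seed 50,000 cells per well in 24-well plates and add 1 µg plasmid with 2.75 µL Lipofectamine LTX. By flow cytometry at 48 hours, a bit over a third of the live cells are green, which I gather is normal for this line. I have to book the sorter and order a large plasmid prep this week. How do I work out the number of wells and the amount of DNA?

**Best answer**

Settle your DNA dose before scaling up, because you may get many more green cells from a tenth as much plasmid. Multiplying up your present yield would build a probable overdose into both orders.

PC-3 takes up DNA readily, so a modest positive fraction need not mean poor delivery. Surplus plasmid probably activates sensors such as cGAS and IFI16, which trigger defenses that suppress expression. Cutting the dose can turn a positive minority into a clear majority.

1. Seed a pilot plate as usual, with triplicates for 1, 0.5, 0.25, 0.1 and 0.05 µg plasmid and for lipid alone. Prepare a set for each harvest time. Your likeliest choice is 0.1 µg.
2. **Keep LTX at 2.75 µL in every well.** Don't shrink it to preserve your ratio, even though 27.5 µL per µg looks odd.
3. Don't make up the difference with empty vector. It is foreign DNA too and could erase the gain, though that hasn't been tested.
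4. At 24 and 48 hours, record positive fraction, brightness and viable count, which may peak at different doses.
5. Calculate yield per well as viable cells × positive fraction. Take the lowest dose on the yield plateau, provided the cells are bright enough to gate.
6. Calculate wells per replicate as 2,000,000 ÷ (yield per well × sort recovery), using your facility's recovery fraction. The DNA to order is wells × dose × replicates, plus a pipetting margin.

If that is still too many plates, try leaving serum in during transfection for a small gain, or move to electroporation.

The evidence for the dose effect is narrow, so run the pilot with your actual fusion construct. The immune explanation is also unproven, since a higher lipid-to-DNA ratio might simply make better complexes. IFNL1 RT-qPCR across the doses will show whether the response eases as DNA falls.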